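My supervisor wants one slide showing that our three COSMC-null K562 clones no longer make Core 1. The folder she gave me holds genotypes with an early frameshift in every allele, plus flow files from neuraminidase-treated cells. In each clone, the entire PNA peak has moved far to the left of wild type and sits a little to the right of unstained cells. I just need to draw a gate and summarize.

A gate that calls those peaks negative would assume the answer. Human cells without COSMC may still fold a little C1GALT1 with help from COSMC2, a presumed pseudogene that appears to work inefficiently. These clones could therefore be fully edited and still make Core 1. That explanation comes from limited lectin data, so I should test it here. I will request a K562 C1GALT1 knockout and compare PNA medians after neuraminidase. If our clones are higher, deleting COSMC2 will test the cause. Today's slide will read "Core 1 strongly reduced, with residual synthesis possible".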